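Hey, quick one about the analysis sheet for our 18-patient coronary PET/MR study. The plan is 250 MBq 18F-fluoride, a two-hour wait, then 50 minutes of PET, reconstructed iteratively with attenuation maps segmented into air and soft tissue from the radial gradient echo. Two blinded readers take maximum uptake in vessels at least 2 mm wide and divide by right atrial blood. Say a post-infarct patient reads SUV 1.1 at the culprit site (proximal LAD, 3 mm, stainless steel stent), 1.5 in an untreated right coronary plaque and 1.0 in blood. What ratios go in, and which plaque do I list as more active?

An SUV reflects detected photons after correction for the tissue that the attenuation map says they crossed. Here that map comes from MR signal. Stainless steel dephases and shields the signal, leaving a void considerably wider than the 3 mm stent, and segmentation into air and soft tissue is likely to call that void air. The reconstruction then undercorrects exactly where the culprit plaque lies. Radial acquisition helps with breathing mismatch but does not restore this signal. The right coronary plaque and atrial blood are largely unaffected, so dividing by blood does not cancel the error.

The ranking would reverse if the LAD reading were more than about 27% too low, since 1.1 divided by 1.5 is 0.73. Soft tissue attenuates at about 0.1 per centimetre, so paths through 1 to 3 cm of false air are undercorrected by roughly 10 to 25%. The loss within the void can be greater, because reconstruction concentrates the deficit from all those paths there. An inactive plaque could therefore read near blood level, but so could the most active plaque in this patient.

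Cardiac motion and partial volume also lower coronary readings, particularly in the mobile right coronary. They affect both sites, however, and give no reason to discount the uptake seen at 1.5.

Enter 1.5 for the right coronary plaque as increased uptake. Record the LAD's nominal 1.1 as unevaluable because of the stent, exclude it from the comparison, and list neither as more active yet. Inspect the attenuation map and uncorrected PET at the stent, reassign any false air to soft tissue and reconstruct again, or use PET/CT if available. The LAD value will probably rise, but only the corrected measurement can show whether it passes 1.5.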